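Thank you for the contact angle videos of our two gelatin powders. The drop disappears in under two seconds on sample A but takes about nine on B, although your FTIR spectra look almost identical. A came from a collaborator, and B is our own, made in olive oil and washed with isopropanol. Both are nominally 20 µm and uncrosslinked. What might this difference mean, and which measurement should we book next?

The likeliest explanation is a trace of olive oil on B, since isopropanol removes it only moderately well. FTIR samples a micron or more deep, so it can miss a film thin enough to affect only wetting. Drying could also explain the gap, since high vacuum, even without heat, can leave uncrosslinked gelatin beads slower to wet than air drying does. So could porosity or powder packing.

I'd book XPS, which probes the outer 10 nm or so, but find out how each powder was dried and do the quick checks first:

1. Store both powders in one desiccator overnight, without vacuum, pack them identically and time five drops on each to confirm the difference.

2. Rinse some B twice with hexane, air-dry it in the hood and repeat, treating A alike as a control. If B catches up, oil is very likely responsible, and adding that rinse may be all you need.

3. Run XPS on A, B and rinsed B, carried in clean glass because plastic bags can contaminate them. Less nitrogen and more hydrocarbon carbon on B, reversed by rinsing, would support an oil film.

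If B was vacuum-dried, air-dry part of your next batch for 24 hours at 25 °C and about 25% relative humidity, and compare drop times. If neither rinsing nor drying changes anything, book SEM instead to compare pores, fines and clumping, and ask your collaborator whether surfactant was used for A, as residue could speed its wetting. Nine seconds is still fairly quick, so if both powders perform equally once mixed, B may need no change. If B lags, try an hour in water before mixing.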